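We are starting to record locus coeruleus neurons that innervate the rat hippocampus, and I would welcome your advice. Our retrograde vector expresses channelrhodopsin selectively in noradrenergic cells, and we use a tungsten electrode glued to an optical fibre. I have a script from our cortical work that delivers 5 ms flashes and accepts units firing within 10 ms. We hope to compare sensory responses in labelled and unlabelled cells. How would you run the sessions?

Change the acceptance rule first, because that script could reject a third to a half of the cells your light excites. A slowly charging neuron with modest photocurrent may need 50 ms to fire. Cortex needs the deadline because cells there excite one another, whereas noradrenergic activation in this nucleus appears to inhibit untransduced neighbours.

After two minutes of baseline, apply ten to twenty 1 s pulses at around 20 mW, leaving 15–20 s between them. Pair each pulse's spike count with that of the previous second. Call a unit tagged when the increase is consistent, a paired permutation test gives p < 0.01, and evoked spikes match spontaneous ones. Call flat or suppressed units untagged if nearby cells respond. Use shorter pulses afterwards to describe latency and jitter, but keep sluggish units in the tagged group.

Confirm by dopamine β-hydroxylase staining that expression really is selective, and include opsin-free rats. Experience in other labs is mixed, so test whether the rule suits your pathway by attempting antidromic collisions from the hippocampus in several slow responders.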